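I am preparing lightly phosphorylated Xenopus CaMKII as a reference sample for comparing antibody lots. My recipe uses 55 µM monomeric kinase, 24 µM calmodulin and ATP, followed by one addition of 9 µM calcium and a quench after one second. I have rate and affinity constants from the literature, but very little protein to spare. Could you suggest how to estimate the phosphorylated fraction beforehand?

Follow calcium binding through that second with rate equations. Track each calmodulin lobe separately, let every loading state bind kinase, include subunit pairing and phosphorylation, and keep total calcium at 9 µM. Few calmodulins will fill completely on so small a supply. An equilibrium calculation of the full form can therefore overstate your yield by roughly two orders of magnitude, dwarfing the severalfold underestimate from allowing only that form to bind. Only modeling supports those sizes, so measure one small aliquot before committing your frog protein.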